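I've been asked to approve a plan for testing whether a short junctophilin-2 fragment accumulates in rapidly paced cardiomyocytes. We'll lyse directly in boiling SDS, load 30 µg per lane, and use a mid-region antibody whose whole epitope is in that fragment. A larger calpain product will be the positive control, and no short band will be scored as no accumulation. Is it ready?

Proteolysis during extraction is the obvious worry, but boiling SDS takes care of that. What bothers me is that one molecule is vouching for the visibility of another. A blank means little unless the assay is sensitive to the very thing that's missing, and sensitivity can vary among close relatives.

For reasons unknown, a mid-region antibody can light up large junctophilin-2 forms while barely showing shorter ones that contain its epitope. Our control could look excellent while we dismissed a real product.

So I need to see this fragment without the antibody before trusting its absence. I'll digest purified protein with 0.01–10 U/ml calpain in tenfold steps, identify the fragment by mass spectrometry, and compare matched Coomassie and blot lanes. A clear stain with a faint blot would expose a blind spot. Spiking dilutions into already denatured lysate should then give its detection limit. If a meaningful amount is invisible, we'll change antibody or use targeted mass spectrometry on gel slices.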